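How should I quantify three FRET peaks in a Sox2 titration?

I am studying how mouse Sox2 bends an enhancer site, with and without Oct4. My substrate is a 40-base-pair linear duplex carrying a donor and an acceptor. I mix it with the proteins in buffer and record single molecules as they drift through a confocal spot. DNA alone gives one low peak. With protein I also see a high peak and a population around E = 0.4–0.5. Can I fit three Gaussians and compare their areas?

Middle-FRET density can appear as background when protein and a DNA origami carrier are present together, even though the protein-free histogram looks clean. It is recognised by its absence from the free duplex with protein and its persistence across origami conditions, and it is then fitted with a fixed area. Your substrate is already a free duplex. There is no carrier to produce that background, so go ahead with your ordinary fit.

1. Use the same buffer, corrections and burst selection throughout, keeping molecules with both dyes active. Normalise the histograms so that samples with different burst counts can be compared.

2. Fit the DNA-only histogram with one Gaussian to locate the unbent peak.

3. Fit the protein samples with three Gaussians where the data support them, leaving every area free. Locate the peaks separately for Sox2 alone and Sox2 with Oct4, since the complexes need not share a geometry.

4. Calculate each population's share as its area divided by the sum of all three areas. Plot the shares against Sox2 concentration, with and without Oct4.

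5. Inspect the residuals and estimate uncertainty from independent repeats. Strongly overlapping peaks can trade area, so check that different starting values give similar answers.

6. Report the positions, widths and shares of all the populations, including the middle one.

The choice that matters most is leaving the middle area free. If Oct4 increases or depletes that population, a fixed area would push the change into the neighbouring peaks and obscure the effect you want to measure.

Use the usual care when naming it. A middle peak could be a less bent complex, an effect of bound protein on a dye, or averaging between states. Averaging requires dwell times comparable to or shorter than the passage through your spot. The fit cannot distinguish these explanations, but you can quantify the population now.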